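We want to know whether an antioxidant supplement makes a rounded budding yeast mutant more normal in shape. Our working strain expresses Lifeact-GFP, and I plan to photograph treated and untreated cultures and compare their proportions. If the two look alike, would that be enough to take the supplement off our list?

I would first measure the mutant without its reporter. The reason comes from fission yeast hob3∆ at 30°C, where Lifeact-GFP comes with a milder shape defect. With the glutathione-degrading enzyme Dug1 also removed, glutathione brings untagged cells to roughly normal width, while tagged cells look unchanged. The tag may hide the benefit, or inspection may miss a change. For your organism and supplement, this is a reason to check.

Grow tagged and untagged mutants together with a wild-type reference, each with and without supplement, in three biological replicates. Stain the walls and measure length and width by one rule. Calculate each strain's improvement against its own untreated control, then compare the tagged and untagged improvements with a confidence interval.

Consider breakdown too, since even untagged hob3∆ fails to narrow when Dug1 is intact. If a known enzyme degrades your supplement, add a strain lacking it, both treated and untreated. Keep the supplement on your list until the untagged measurements are in.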